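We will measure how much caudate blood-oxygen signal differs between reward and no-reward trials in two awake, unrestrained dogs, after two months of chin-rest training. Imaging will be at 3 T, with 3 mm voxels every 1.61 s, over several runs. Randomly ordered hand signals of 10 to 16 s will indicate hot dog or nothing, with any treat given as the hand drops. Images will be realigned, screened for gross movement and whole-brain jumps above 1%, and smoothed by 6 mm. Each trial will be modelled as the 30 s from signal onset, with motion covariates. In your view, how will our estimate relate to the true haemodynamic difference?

A caudate reward response is likely to be a few tenths of a percent, so competing effects need sizing against that. Dogs expecting food might move more during the reward signal. At a tissue boundary with 20% contrast, a 0.1 mm shift across a 3 mm voxel changes intensity by roughly 0.7% before correction. However, chin-rest training, realignment, smoothing and motion covariates should reduce this considerably, making anticipatory movement a secondary concern.

The timing matters more. The signal occupies about 6 to 10 of the 19 volumes in each modelled trial. The remaining 14 to 20 s include, on reward trials only, taking the treat, chewing, swallowing and resettling. Head movements will probably reach millimetres, and jaw and tongue movements distort the magnetic field even when the skull is still. Local changes of a percent or more can pass a whole-brain screen, and rigid realignment cannot undo them. Screening will remove the worst volumes, but leaves reward trials represented mainly by their early portion and no-reward trials by the whole window. Meanwhile, a cue response peaks within roughly 4 to 6 s and may fade well before the model does. Fitting a 10 to 16 s response with a 30 s block could roughly halve its amplitude, depending on which volumes survive, while motion covariates absorb some real reward-related signal.

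Smoothing adds dilution. The canine caudate is only about two or three voxels wide, so a 6 mm kernel could remove roughly a third to a half of its peak response.

The estimate will therefore not faithfully measure the haemodynamic difference. Its real component will probably be substantially underestimated, with an eating artefact of unpredictable sign added that could be as large or larger. Model the hand signal alone at its actual duration, model treat delivery separately, and censor eating and resettling with matched post-signal exclusions in both conditions. Then extract the cue difference from an anatomical caudate region with minimal smoothing.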